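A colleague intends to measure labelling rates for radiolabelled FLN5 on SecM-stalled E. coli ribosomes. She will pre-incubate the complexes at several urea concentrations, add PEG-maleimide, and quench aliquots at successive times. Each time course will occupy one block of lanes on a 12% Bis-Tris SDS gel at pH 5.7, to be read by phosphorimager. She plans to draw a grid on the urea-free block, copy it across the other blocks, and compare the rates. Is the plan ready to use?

Each band of interest comes from a chain still attached to tRNA, and its position reflects the incubation it went through before meeting SDS. In these complexes, intermediate urea makes the peptidyl-tRNA run faster. A whole time course can therefore sit below the copied grid while looking perfectly straight within its own block. The missed counts could distort her rates, and the lower position could be misread as clipped or unfolded protein.

I would make two changes. Most importantly, she should fit the boxes to each lane, subtract background, and plot labelled over total peptidyl-tRNA signal against time. She should also treat part of each quenched aliquot with RNase A and load it next to the untreated part. The freed chains run lower and line up across urea concentrations. That ties the shift to the tRNA without revealing what has happened to it, which is still an open question.

Because ribosomes come apart at high urea, she should compare rates below about 3 M unless she verifies integrity higher up. With those revisions, she should proceed.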